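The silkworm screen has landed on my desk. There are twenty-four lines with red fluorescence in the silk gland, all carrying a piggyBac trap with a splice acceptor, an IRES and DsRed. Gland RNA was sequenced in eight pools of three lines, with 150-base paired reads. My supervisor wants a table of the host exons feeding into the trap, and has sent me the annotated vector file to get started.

My first decision is what to search for, and it matters more than anything afterward. The vector file invites me to use the bases just after the annotated acceptor. But red glands only tell me that DsRed is translated. Host exons could be joining a cryptic acceptor at the far end of the IRES, in which case that query would miss the main transcripts and return only those that follow the design. My bait has to be DsRed coding sequence.

I will take its first 20 or so bases, check that they are absent from the silkworm genome and the rest of the vector, and lengthen the query if necessary. Then I will collect reads containing it or its reverse complement, provided their mates align to DsRed.

After turning the reads the same way, I will compare each with the vector, base by base, heading upstream from the start codon. Wherever the match breaks is my candidate junction. Reads that stay in vector throughout are unresolved, and I will extend them with overlapping reads, since they may come from transcripts that keep the IRES.

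Next I will strip all vector bases and align the remaining pieces to the genome. Each should stop at a splice donor, with an AG preceding the breakpoint in the vector. I should keep hits tens of kilobases ahead of a gene, because untranslated exons are often unannotated. Flanking PCR on individual lines will assign the hits within each pool and confirm a downstream insertion in the proper orientation.

My table gets an extra column for the observed acceptor. There is little evidence on how widely such bypassing occurs, so agreement among independent lines will be informative. I will plot cassette coverage too, without treating the IRES-to-DsRed ratio as a splicing rate, since length and folding affect it. If the IRES proves absent, I will warn my supervisor that expression may depend on the host reading frame.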